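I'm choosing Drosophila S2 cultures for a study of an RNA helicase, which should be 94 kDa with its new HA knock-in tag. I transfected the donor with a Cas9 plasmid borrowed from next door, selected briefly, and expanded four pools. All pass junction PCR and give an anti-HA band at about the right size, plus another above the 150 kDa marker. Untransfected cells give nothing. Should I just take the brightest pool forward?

The brightest pool might simply contain the most Cas9, so get the borrowed plasmid's map. If its Cas9 carries HA, continued expression could explain your upper band. In Plasmodium, 3xHA-Cas9 runs near 168 kDa and can leave a presumed fragment near 95 kDa. That assignment rests on little evidence, and you will need to see whether fly cells do likewise. Untransfected cells cannot tell you, and junction PCR identifies no protein.

If the map shows HA, transfect S2 cells with that plasmid without donor. Harvest them while Cas9 is expressed, and confirm the full-length band, since a blank control excludes nothing. Run this lysate beside the parent and your pools, long enough to resolve a few kilodaltons, and image the entire blot.

A band missing from both controls can be assigned to the helicase, especially if helicase RNAi reduces it. One shared with the donor-free culture is probably Cas9-derived. Anti-Cas9 can support this, although it may miss a fragment. If you cannot separate them, rank the pools with a helicase antibody instead.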